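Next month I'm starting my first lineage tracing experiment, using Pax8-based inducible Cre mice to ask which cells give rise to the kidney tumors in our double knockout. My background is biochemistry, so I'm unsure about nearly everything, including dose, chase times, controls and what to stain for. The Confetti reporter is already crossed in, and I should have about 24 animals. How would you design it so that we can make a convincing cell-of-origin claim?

I'd label sparsely and follow clones from single cells through early lesions to tumors. The catch is that Pax8 labels most tubular segments, so it can establish tubular origin and clonality, but naming the segment convincingly needs a follow-up with segment-specific drivers.

Check your driver first, because Pax8-CreERT2 needs tamoxifen, whereas Pax8-rtTA with tetO-Cre needs doxycycline. Induce at six to eight weeks, balance the sexes, and allocate as follows:

- Use six for a dose pilot, read at two weeks. Try single tamoxifen injections of 25, 75 and 150 mg/kg, or doxycycline at 0.02, 0.2 and 2 mg/mL in water for three days. Choose the highest dose giving separable clones, since sparse induction also means fewer tumors.
- Trace twelve, taking three at two weeks, four at about half the usual latency, and five with tumors.
- Keep three uninduced knockouts for leak and three induced mice without floxed genes for normal clone growth, all until the end.

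Stain for LTL or megalin (proximal tubule), uromodulin (thick ascending limb), NCC (distal tubule), AQP2 (collecting duct) and Ki67, using far-red on adjacent sections. Fix briefly in 4% PFA and cryosection, because paraffin processing destroys the fluorescence.

Your best evidence will be single-color early lesions repeatedly continuous with one segment, since advanced tumors change markers. Confirm both deletions there, as color doesn't guarantee knockout, and treat the mouse as your replicate.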